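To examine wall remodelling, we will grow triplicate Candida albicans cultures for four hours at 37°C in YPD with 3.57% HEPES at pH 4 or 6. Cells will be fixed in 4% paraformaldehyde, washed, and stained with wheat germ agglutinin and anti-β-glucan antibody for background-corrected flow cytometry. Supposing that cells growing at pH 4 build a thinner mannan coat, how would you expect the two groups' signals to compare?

Let's draw the wall in layers, with chitin near the membrane, β-glucan around and above it, and mannan on the outside. Both wheat germ agglutinin and the antibody are bulky proteins, so on intact cells they mainly report what they can reach. If we thin the mannan, we give both better access. Paraformaldehyde crosslinks proteins but leaves that arrangement largely in place, and washing means both groups are stained at the same pH.

We might ask whether the acid simply strips the coat chemically. To mimic remodelling, it would have to remove a substantial amount of mannan in four hours. Even the acid-labile phosphomannan linkages are normally cleaved with stronger acid near boiling, and the glycosidic backbone is tougher still. At pH 4 and 37°C, hydrolysis should be negligible, and Candida grows comfortably there.

Next we check whether the cultures stay different in pH. Our HEPES is about 150 mM, but its main pKa is near 7.5, so it buffers only weakly at these settings. Still, the peptides in YPD add buffering, and four hours of growth from an ordinary inoculum is unlikely to close a two-unit gap. Reading the pH at harvest would confirm that.

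We should also consider shape, because 37°C favours hyphae and larger cells can carry more stain. However, YPD at pH 6 without serum is a weak inducer, and pH 4 suppresses filaments, so we expect mostly yeast in both groups. A few germ tubes should barely move the median of gated single cells.

So we expect the pH 4 cells to give higher background-corrected signals for both wheat germ agglutinin and anti-β-glucan than the pH 6 cells. That indicates greater surface exposure of chitin and β-glucan, without necessarily meaning the wall contains more of either.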